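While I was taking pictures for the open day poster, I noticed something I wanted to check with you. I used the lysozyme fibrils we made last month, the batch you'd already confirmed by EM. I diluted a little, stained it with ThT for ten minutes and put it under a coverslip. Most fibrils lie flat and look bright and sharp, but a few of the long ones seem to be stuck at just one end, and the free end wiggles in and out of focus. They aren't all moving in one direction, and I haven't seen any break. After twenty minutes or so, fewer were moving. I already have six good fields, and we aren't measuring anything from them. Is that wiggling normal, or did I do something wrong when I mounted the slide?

That wiggling is normal, and you mounted the slide just fine. It's Brownian motion: a long fibril sticks to the glass at one end, and the free end gets jostled in and out of focus by the surrounding water molecules. Over time more of its length touches down and sticks, which is why fewer were moving after twenty minutes.

Go ahead and use your six fields for the poster. If you ever want stiller fibrils, just let the slide settle in the dark for twenty minutes before imaging.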